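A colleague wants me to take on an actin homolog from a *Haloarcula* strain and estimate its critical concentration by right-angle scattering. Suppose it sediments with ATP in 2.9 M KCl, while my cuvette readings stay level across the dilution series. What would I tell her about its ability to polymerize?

Telling her that it doesn't polymerize would be premature. *Halobacterium* Salactin also pellets with ATP in 2.9 M KCl and can lack a scattering signal. For that protein, adding PEG gives a critical concentration near the PEG-free pelleting value.

That agreement is unproven for her homolog, so the recipe is my starting point and PEG-free pelleting stays my reference. I'll set up the series with 17.6% PEG 8000 and 3 mM MgATP, read at 315 nm after three hours at 37 °C, and check the blank-subtracted onset against the pelleting threshold.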